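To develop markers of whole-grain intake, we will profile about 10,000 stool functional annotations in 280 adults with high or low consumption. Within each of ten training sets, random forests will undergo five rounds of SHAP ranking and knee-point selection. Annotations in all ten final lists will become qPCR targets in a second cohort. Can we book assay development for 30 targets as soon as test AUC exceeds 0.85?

Selection leaking into the test data is the usual objection, but you confine it to the training sets.

The booking, though, uses predictive success to forecast how much several selections will overlap. These can diverge widely. Interchangeable predictors let models succeed with different inputs, while a requirement for complete agreement rejects any input omitted once.

Your ten models could all exceed 0.85 and share far fewer than 30 annotations. You would have reserved bench time with little to assay, and might abandon useful dietary markers.

Schedule a comparison of importance metrics first, because that choice can govern whether you have any targets. Gini averaged across forests can yield larger unanimous lists than SHAP with no evident difference in accuracy. The record across laboratories is uneven, so establish it for your data on one shared set of splits. Use 20 separately seeded forests per training set, average their normalized importances, and let the knee set the number retained without forcing it to 30.

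Tabulate AUC and selection frequencies round by round. If intake groups separate readily, late pruning may discard good targets unnoticed, so examine earlier rounds too. Book the assays once you have chosen a round and its unanimous list levels off as splits are added.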